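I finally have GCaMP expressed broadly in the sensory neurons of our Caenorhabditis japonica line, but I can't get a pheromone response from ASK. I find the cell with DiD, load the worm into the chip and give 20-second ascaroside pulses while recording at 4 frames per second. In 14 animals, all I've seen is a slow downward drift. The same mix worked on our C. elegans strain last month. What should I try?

My best bet is that the mix is a poor stimulus for the animals you're testing. Ascaroside responses vary with species and sex, and C. japonica females needn't behave like C. elegans hermaphrodites. First, though, run your C. elegans strain on the same day with the same aliquot and DiD treatment, and give both species buffer, the mix and 1 to 10 mM lysine. In C. elegans, ASK calcium typically falls with lysine or ascarosides and rebounds on removal, so also average your existing traces around pulse onset and offset to look for a dip hidden in the drift.

If japonica responds to lysine alone, work on the biology. Test males and virgin females separately, picked as L4s and kept uncrowded overnight. Try individual ascarosides at about 1 nM, 100 nM and 1 µM, plus medium conditioned by the opposite sex.

If it responds to neither, suspect the recording. Blue light both bleaches GCaMP and stimulates ASK, and the same drift with buffer alone would point to illumination. Lower the power, bin pixels and allow a minute or two of light adaptation. Your frame rate is fine. Use a tight region of interest, since bright neighbors can swamp a small decrease, and check that some neurons respond to a salt step or 1 M glycerol.

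Next, check the cell's identity, because DiD labels several neighbors. In C. elegans, the dorsal trio runs ASK, ADL, ASI from front to back. Take a stack after recording to confirm that you see all three, and analyze the neighbors too. That order probably holds in so close a relative, but different neurons can form a similar trio, so check that your cell sits just ahead of ADL, whose axon enters the nerve ring laterally and forks.

If C. elegans also fails, check switching with fluorescein, make fresh mix and compare unstained animals.

Should the controls work but ASK stay silent, image the whole ganglion with conditioned medium and test the mix in a behavioral assay. Another neuron may carry the response.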